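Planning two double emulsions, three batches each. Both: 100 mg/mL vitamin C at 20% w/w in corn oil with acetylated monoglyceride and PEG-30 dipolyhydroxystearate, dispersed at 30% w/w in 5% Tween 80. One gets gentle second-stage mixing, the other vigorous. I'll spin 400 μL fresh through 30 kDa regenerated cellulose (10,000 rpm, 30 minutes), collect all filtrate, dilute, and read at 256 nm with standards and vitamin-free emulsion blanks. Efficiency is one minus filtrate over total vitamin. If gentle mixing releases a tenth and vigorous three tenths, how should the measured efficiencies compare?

The emulsion holds roughly 100 × 0.20 × 0.30 = 6 mg of vitamin C per mL, or 2.4 mg per 400 μL sample. Gentle mixing would put about 0.24 mg in the outer phase, and vigorous mixing about 0.72 mg.

Could the membrane or tube hold back free vitamin and inflate the efficiency? At 176 Da, it is far below the 30 kDa cutoff, and it is very hydrophilic, with little affinity for regenerated cellulose or plastic. The device would have to bind about 24 μg to move either result by just one percentage point, and plausible adsorption is a few micrograms at most. A little liquid will remain above and within the membrane, nudging both efficiencies upward, but it will take a similar fraction of the free vitamin from each and leave the ranking intact. The blanks cover absorbance from any surfactant that passes through.

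Gentle mixing should therefore give the higher measured efficiency, at about 90% against about 70% for vigorous mixing, with roughly three times as much vitamin in the vigorous filtrates.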